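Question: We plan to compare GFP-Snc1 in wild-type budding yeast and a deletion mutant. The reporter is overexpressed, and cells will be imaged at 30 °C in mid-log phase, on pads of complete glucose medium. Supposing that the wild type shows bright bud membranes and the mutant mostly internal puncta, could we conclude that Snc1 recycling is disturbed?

Best answer: With a reporter that is one of two paralogs, I first ask whether it is being taken outside the conditions where its pattern is known, since a lost signal can then mislead. At low expression in acetate-starved cells, Snc1 turns diffuse while Snc2 stays bright, for reasons unknown. That work needs Snc2 and an integral Golgi marker such as Drs2, because starvation can dislodge peripheral ones.

Your cells, however, are fed and growing, which is where the Snc1 recycling assay is established. Read it in the usual way: internal accumulation supports a defect in getting Snc1 back to the surface, though it doesn't identify the blocked step. Go ahead with GFP-Snc1.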